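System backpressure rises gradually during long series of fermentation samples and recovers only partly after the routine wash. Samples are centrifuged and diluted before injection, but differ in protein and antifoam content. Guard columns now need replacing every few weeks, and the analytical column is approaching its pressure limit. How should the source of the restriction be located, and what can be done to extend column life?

The likeliest restriction is protein and antifoam collecting on the guard and column inlet, since centrifugation leaves both in the sample. Partial recovery suggests that fine debris or precipitate is also blocking the frits.

1. Locate it by recording pressure at fixed flow, eluent and temperature, then removing components from the detector backward, stopping the pump each time. Compare each pressure drop with its value when new. High pressure without columns points to the tubing, injector or inline filter.
2. Clean the guard and column separately, with the detector disconnected. Follow the manufacturer's protein and hydrophobic contaminant procedures, checking solvent limits. Backflush only if permitted.
3. Remove protein with 10 kDa centrifugal filters, prerinsed to remove glycerol. A 0.2 µm filter only removes particles. Mix some prepared sample with mobile phase, since cloudiness reveals precipitation.
4. If pressure rises fastest with antifoam-rich samples, add reversed-phase SPE, provided your analytes pass through. Check spike recovery for either cleanup.
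5. Fit a 0.5 µm inline filter, inject less if sensitivity allows, and wash every 20 to 30 samples. Change guards when their pressure drop rises about 50%, before fouling breaks through.

If cleaning fails, reduce the flow as a stopgap and replace the column. Logging pressure against sample identity will show which broths need the extra cleanup.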